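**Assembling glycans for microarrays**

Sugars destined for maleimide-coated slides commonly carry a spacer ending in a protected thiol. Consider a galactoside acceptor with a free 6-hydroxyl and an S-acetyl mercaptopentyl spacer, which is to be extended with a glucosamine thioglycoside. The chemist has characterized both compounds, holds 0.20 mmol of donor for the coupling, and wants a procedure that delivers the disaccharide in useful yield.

The decisive choice is the order of addition. Ordinarily, promoter is added to a mixture of both partners. When the acceptor contains a thioester, however remote, that practice may yield scarcely any glycoside, probably because the promoter also attacks the thioester sulfur. Exchanging NIS/TfOH for p-toluenesulfenyl chloride (p-TolSCl)/AgOTf does not by itself help. In preactivation, the donor uses up the thiophile before the acceptor enters, and yields can recover to around 70%.

Stir the donor (0.20 mmol) with activated 4 Å sieves in 2.0 mL of dry dichloromethane for 30 minutes, and cool to −78 °C. Deliver AgOTf (0.60 mmol) in 1:1 ether/dichloromethane straight into the liquid. Five minutes later, inject p-TolSCl (0.20 mmol) from a microsyringe. Measure carefully, since any surplus will be waiting for the acceptor.

The color should vanish in seconds, and TLC should show complete donor consumption within about ten minutes. If either lingers, examine the reagents before proceeding. Only after activation is complete should the acceptor (0.18 mmol), dissolved in dichloromethane, be run slowly down the cold wall. Warm to −20 °C over one hour. Once the acceptor has been consumed, quench with diisopropylethylamine and filter through Celite.

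Because acceptor can disappear without coupling, verify the product by mass spectrometry and look for S-acetyl resonances near 2.3 ppm (proton) and 195 ppm (carbon).

The supporting evidence covers few substrates, and the mechanism is unproven. A new pair therefore merits a small pilot. Until then, calculate moles of acceptor as target mass/(product molecular weight × 0.50). If the activated donor decomposes before it can be trapped, use an imidate donor or introduce the sulfur after glycosylation. Acceptors lacking promoter-sensitive groups may still be premixed.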